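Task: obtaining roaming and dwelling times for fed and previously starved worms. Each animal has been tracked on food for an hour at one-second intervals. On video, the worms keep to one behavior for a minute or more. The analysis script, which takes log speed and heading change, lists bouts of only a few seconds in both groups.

Likely cause: If the script is a Gaussian hidden Markov model, single outlying frames can compel state changes despite the logarithm. Look for spikes at the bout boundaries.

Main fix: Substitute Student's t emissions, proportional to |S|^(−1/2)(1+q/5)^(−3.5) for two features x. Here q = (x−μ)ᵀS⁻¹(x−μ), μ is the state mean, and S is three-fifths of the covariance. Pool that covariance across states and freeze switching probability at Δt/τ. Try τ = 86,400 s, or 300 s for rapid behavior. Repeat forward-backward and posterior-weighted updates until stable, then allow one unconstrained pass.

Input fix: Heading change mostly captures reversals and low-speed jitter, so remove it. Flag frames where v₁·v₂ < 0 for adjacent velocities, multiplying the emission by the state's reversal probability p when flagged and 1−p otherwise. Use speed and acceleration as x, since their correlation marks dwelling. Acceleration is |v₂−v₁|/Δt, with a plus sign for flagged frames. Transform both by asinh(value/noise), calibrated on an immobilized worm.

Verification: Refitting after shuffling time should nearly abolish switches. Report results at several τ values. Averaging frames might also help, but that is untested here and sacrifices resolution.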